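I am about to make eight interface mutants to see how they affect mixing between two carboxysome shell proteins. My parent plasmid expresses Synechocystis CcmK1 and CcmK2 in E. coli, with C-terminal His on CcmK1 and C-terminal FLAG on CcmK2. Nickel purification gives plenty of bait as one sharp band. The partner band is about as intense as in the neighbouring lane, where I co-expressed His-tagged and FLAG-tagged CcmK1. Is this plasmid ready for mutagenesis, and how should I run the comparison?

Tagging both C-termini is the standard design, and it falls short when the bait is clipped or the partner signal is weakened, as happens with Synechocystis CcmK4 and CcmK3. You are using CcmK1 and CcmK2, which tolerate it, and your intact bait and control-level signal show that you have ample range. Go ahead with this plasmid without moving the tags. Express and purify the eight mutants alongside wild type and your CcmK1 control, load them equally, and confirm bait recovery before reading any weaker FLAG band as reduced mixing.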